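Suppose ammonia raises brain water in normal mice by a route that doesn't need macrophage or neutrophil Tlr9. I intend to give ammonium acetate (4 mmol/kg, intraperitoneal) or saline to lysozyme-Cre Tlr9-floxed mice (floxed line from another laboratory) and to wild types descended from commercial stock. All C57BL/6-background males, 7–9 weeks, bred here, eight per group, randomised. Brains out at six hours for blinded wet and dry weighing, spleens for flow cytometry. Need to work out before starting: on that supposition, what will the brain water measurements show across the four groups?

The signal begins with ammonium absorbed from the peritoneum. The liver converts much of it to urea, muscle takes up some, and part reaches the brain, where astrocytes make glutamine and water follows. On the supposition given, deleting Tlr9 in macrophages and neutrophils interrupts none of this.

The two lines differ in more than the deletion, however. Could the loxP sites or the imported background blunt the response and mimic protection? LoxP sites are normally placed to preserve expression, and both lines are C57BL/6 mice bred in one facility. Substrain differences could shift the baseline or response somewhat, but abolishing it would require a major change in ammonia handling or Tlr9 function, which nothing here suggests. Each line's saline group accounts for baseline differences. Cre-negative floxed littermates would matter chiefly if apparent protection emerged.

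The water must then reach the balance. A brain of roughly 450 mg contains about 100 mg of solids, so a rise of half a percentage point represents roughly 10 mg of extra water. Evaporation during dissection or incomplete drying could hide a few milligrams, while adhering fluid could add some. With prompt weighing and drying to constant mass, these errors should be smaller and shared across groups.

The expected result is therefore two similar saline groups, at roughly 78% water, and two ammonia groups raised by a similar small amount, plausibly up to about one percentage point. There should be a treatment effect with no appreciable genotype-by-treatment interaction, meaning that the conditional knockouts are not protected.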